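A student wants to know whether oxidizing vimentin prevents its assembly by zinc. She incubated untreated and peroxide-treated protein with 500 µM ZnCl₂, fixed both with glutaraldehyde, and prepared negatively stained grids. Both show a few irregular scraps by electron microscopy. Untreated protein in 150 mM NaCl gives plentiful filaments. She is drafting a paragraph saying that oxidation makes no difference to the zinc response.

**1. Do the grids support her paragraph?**

No. Zinc can build bundles large enough for light microscopy while leaving even fixed grids nearly bare. A sample full of bundles could therefore resemble one that never assembled. Poor adsorption or loss during washing is the likely reason, though this is untested.

**2. How should she make the comparison?**

She should assemble each sample directly on a glass slide and view it unwashed. She mixes 5 µL of 10 µM vimentin in 5 mM PIPES, pH 7.0, with 5 µL of 1 mM ZnCl₂ and adds a coverslip. After 15 minutes at room temperature, without drying, she surveys wide fields by differential interference contrast. She includes protein-free and zinc-free slides, plus untreated protein at 2.5 mM zinc as a positive control. Her NaCl samples still need electron microscopy.

**3. What would indicate an effect of oxidation?**

Fibres would be consistently fewer or differently shaped after treatment. To check assembly independently, she should spin parallel reactions at 100,000 × g for 30 minutes and compare pellets and supernatants on a gel.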